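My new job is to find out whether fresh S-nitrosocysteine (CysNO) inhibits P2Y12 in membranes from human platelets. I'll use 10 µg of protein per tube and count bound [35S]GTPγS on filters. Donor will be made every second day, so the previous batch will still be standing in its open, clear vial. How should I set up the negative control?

The old batch would be convenient, but I'd be defining zero with something merely presumed dead. If such a comparator pushes the way the treatment does, the gap between them shrinks. Fly neurobiologists face this with an inactivated blocker of synaptic release, which can itself alter neuronal branching, possibly through leftover activity.

My old vial is their inactivated blocker. If it depresses binding, I could wrongly call P2Y12 insensitive.

In rat brain sections, two days of light and air turn CysNO into something that nearly wipes out receptor responses, probably because of breakdown products. For membranes that is only a suspicion. I'll make untreated membranes my baseline and test the old batch separately, with pH-matched vehicle and basal tubes for everything. It becomes a control only if it matches both untreated and vehicle tubes. For specificity, I'll look for reversal of the fresh donor's effect by 1 mM dithiothreitol, and for the same effect from fresh S-nitrosoglutathione.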